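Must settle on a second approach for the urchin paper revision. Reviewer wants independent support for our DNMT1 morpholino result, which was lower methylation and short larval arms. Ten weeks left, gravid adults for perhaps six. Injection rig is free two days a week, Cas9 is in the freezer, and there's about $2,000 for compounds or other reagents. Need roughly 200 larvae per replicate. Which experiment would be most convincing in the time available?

I'd use GSK-3484862, a non-nucleoside DNMT1 inhibitor. It is independent of the morpholino, reaches maternal protein and easily treats enough larvae. Cytidine analogs such as 5-azacytidine, decitabine and zebularine would be less convincing, since they can stunt marine embryos while barely lowering methylation. GSK's activity in your urchin needs confirming, so order guides now as a backup.

1. In weeks one and two, test 0.3, 1, 3, 10 and 30 µM from fertilization, renewing daily, with matched DMSO at 0.1% or less. Responses vary between species, so if funds allow, run zebularine alongside at 10, 25, 50 and 100 µM as a reserve. Choose the lowest dose that clearly reduces 5mC without delaying gastrulation. Book the mass spectrometry now, and reserve about half the budget for it.
2. In weeks three to five, treat at least three independent crosses, more if the pilot loss is small. Measure arms blind, relative to body length, at two time points, since short arms often reflect delay or toxicity. Freeze spare larvae.
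3. Keep week six for repeats, and the remainder for methylation assays and writing.

If 5mC hasn't fallen by the end of week two, inject Cas9 with two or three guides against the catalytic domain, include a control guide, and verify editing by amplicon sequencing. This comes second because mosaicism and maternal DNMT1 could mask the phenotype, but start with it if the reviewer explicitly requested genetic evidence. A second, non-overlapping morpholino is the last resort, as it is less independent.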